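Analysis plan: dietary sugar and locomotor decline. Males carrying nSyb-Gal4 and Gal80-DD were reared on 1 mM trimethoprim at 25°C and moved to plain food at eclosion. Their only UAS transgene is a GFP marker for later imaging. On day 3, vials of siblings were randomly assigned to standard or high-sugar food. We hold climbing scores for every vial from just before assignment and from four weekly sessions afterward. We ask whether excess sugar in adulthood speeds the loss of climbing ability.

We will compare the diets directly, using the flies as reared.

Rearing temperature would be a concern if Gal4 drove the damaging treatment, as in neuronal RNAi. Gal80-DD with trimethoprim represses nSyb-Gal4 incompletely at 25°C, so such animals can be harmed before eclosion and need rearing at 18°C as well as the drug. Here Gal4 drives only a marker shared by both arms. The treatment is a food first offered to randomized adults, so it cannot have acted during development. No cooler cohort is needed.

The vial is the experimental unit. We will model the number of flies passing the line, out of those tested, by binomial mixed regression. Diet, age and their interaction will be fixed effects, and each vial will have a random intercept and age slope. The primary result is the interaction, reported with its 95% confidence interval.

We will check for overdispersion and report deaths by diet, since losing weak flies can inflate later scores. A steeper fall on high sugar will be interpreted as an effect of adult diet.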